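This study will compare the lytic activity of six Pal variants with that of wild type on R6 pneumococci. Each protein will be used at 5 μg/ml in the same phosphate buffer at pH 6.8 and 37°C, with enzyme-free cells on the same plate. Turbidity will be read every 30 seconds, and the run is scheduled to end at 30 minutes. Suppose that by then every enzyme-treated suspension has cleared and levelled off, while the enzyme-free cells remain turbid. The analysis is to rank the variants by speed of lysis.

Turbidity readings come from light scattered by cells, and they fall as an endolysin cuts the walls and the cells burst. Untreated cells also lose some turbidity, so each trace combines the enzyme's effect with a background decline.

A short run misleads when it ends before a slow enzyme's main drop. This happens on pneumococci with Pal mutants whose non-catalytic cysteines have been changed to serine. Without reductant they cause little lysis for an hour or more and then act rapidly, and at least one kills about as well as wild type by three hours. A variant still flat at the cutoff would therefore need further recording beside enzyme-free cells.

In the present case, every variant has passed through its drop and reached a plateau within 30 minutes. No curve is still in its lag, and the turbid control shows that the clearing depends on enzyme. Longer recording would add nothing to the ranking, so the analysis will proceed as follows.

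1. Each trace will be expressed as a fraction of its starting turbidity.
2. Traces will be corrected for the decay of the enzyme-free cells at matching times. Raw traces will be inspected alongside them, since correction can distort the final values.
3. Each completed curve will be fitted to the Boltzmann sigmoid A(t) = F + D/(1 + exp((t − m)/w)), where F is the final level, D is the size of the drop, m is its midpoint time and w is its width parameter.
4. Maximal rate will be calculated as D/(4w), and lag as m − 2w. A curve that falls from the first reading will be listed as having no detectable lag.
5. Variants will be ranked by maximal rate, with lag reported separately. Viable counts are unnecessary because the question concerns speed of lysis.

Recording will stop at 30 minutes as scheduled, and all six variants will be ranked from that run.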